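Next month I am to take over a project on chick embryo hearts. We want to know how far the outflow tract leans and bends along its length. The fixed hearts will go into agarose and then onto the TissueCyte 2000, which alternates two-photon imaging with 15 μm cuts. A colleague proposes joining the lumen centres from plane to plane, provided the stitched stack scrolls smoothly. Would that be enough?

Smooth scrolling only tells me about neighbours. Tumours in agarose on this instrument line up to about 20 μm between planes and still end up as much as a few hundred microns out between top and bottom. I can't assume that figure for hearts, but anything similar would enter my results as lean. Registering on the heart wouldn't tell me which part was real.

So the essential decision comes at embedding. I'll scatter fluorescent agarose beads, about 90 μm wide, all round each heart, enough for a few hundred per plane, and image the whole depth. Being spheres, they should keep the same lateral centre in every cut.

I'll segment them, fit radially symmetric profiles for centres and uncertainties σ, and throw out bad fits. Next I'll link each to its nearest neighbour in the following plane, keep those spanning at least two physical sections, and set some aside.

For bead b at position x in planes i and j, the mismatch is r = (x_bi − x_bj) − (d_i − d_j), with d the plane offsets. Holding one plane at zero, I'll minimise Σr²/(σ_bi² + σ_bj²) over all offsets at once. Then I'll do y, because a quiet x doesn't clear it.

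Plotting offsets with error bars against depth, side by side for different regions, tells me what follows. Negligible offsets clear that block only. Conflicting regions mean hunting for rotation, deformation or stitching mistakes. A common shift gets subtracted, and my set-aside beads should stop leaning. They won't catch a heart slipping in its gel or a bias in every bead, so the lean also needs outside confirmation.

My colleague will probably ask, "Do we actually know why the planes wander?" There are only candidate explanations, including blade pressure and separate stitching of each plane. I can measure the offsets without choosing between them, so I'll add beads and arrange independent imaging before the first cut.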